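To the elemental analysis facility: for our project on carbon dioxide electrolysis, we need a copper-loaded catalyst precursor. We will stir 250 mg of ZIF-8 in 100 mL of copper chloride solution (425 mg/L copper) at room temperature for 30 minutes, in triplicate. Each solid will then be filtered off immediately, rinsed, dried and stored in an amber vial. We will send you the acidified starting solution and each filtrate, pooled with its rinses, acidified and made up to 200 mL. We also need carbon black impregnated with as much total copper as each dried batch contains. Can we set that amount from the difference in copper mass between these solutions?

Each flask starts with 42.5 mg of copper, which we'll confirm from the starting solution. During stirring, that copper can stay dissolved, adsorb, replace framework zinc, or precipitate as a basic chloride as released methylimidazole raises the pH. Those fates would matter if we were claiming an adsorption capacity or a particular copper site. Here we only need total copper, and a precipitate collected with the ZIF-8 belongs in that total.

At the filter, dissolved copper passes through, and rinsing removes trapped liquid and loosely held metal. Discarding the rinses would inflate the apparent uptake, but we are pooling them. Any fines that pass through should dissolve on acidification, since ZIF-8 breaks down readily in acid, so their copper is correctly counted as having left the batch. The acid also keeps copper dissolved while the samples wait. Adsorption on glass and filter should be negligible against tens of milligrams, and ordinary quantitative transfer takes care of the cake.

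Drying and storage may change the copper's coordination or the solid's weight, but neither removes copper. Zinc and linker loss also change the weight, which doesn't affect us because we are matching milligrams per batch.

Could the subtraction be too imprecise? That would happen if uptake were tiny, but we have about 0.67 mmol of copper meeting 1.1 mmol of framework zinc in a solid that reacts readily with it. We expect a substantial difference compared with an analytical error of around a milligram or less. We do have different volumes on the two sides, so each concentration needs its own multiplier.

Yes, we can confidently use the difference. For each batch, copper in milligrams is the starting concentration in mg/L times 0.100 L, minus the pooled filtrate concentration times 0.200 L. Impregnate the corresponding carbon black with that mass of copper.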